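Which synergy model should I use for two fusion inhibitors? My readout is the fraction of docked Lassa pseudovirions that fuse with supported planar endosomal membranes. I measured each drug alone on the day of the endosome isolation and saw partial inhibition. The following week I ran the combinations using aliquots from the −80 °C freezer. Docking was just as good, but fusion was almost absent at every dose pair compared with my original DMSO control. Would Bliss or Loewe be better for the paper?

Ordinarily you would feed those fractions into either model, but both would credit the drugs with anything that storage did. All your combinations used frozen endosomes, which can give poorly formed membranes that cannot sustain fusion even without inhibitor. Particles still dock normally, so your binding counts offer no reassurance.

Run DMSO alone on a thawed aliquot and see whether the membrane has lost its smooth appearance. If fusion fails there too, the combination data cannot be rescued by normalization.

For the repeat, prepare new endosomes and leave them in the refrigerator at 4 °C. They should serve for up to two weeks. In every session, make membranes, check their appearance, and run DMSO, each single drug and the combination together. Calculate E = fused/docked and inhibition = 1 − E(drug)/E(DMSO), using that day's values. Only then fit a synergy model.

The daily control matters because even refrigerated endosomes lose something like a quarter of their fusion permissiveness over that period, which could also pass for synergy. That figure has little evidence behind it, so track your own decline rather than correcting by a constant.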